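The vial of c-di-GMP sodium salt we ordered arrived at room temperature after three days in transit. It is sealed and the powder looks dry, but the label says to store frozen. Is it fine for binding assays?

Yes, it should be fine. Dry c-di-GMP sodium salt tolerates a few days at room temperature and is routinely shipped that way. The label refers to long-term storage, so put it at -20 °C and carry on with your assays.

When you make up the stock:

1. Let the vial reach room temperature before opening, to avoid condensation, and spin it briefly, since the powder can lodge in the cap.
2. Dissolve the whole amount in the vial with nuclease-free water to about 1 mM. Small quantities are hard to weigh accurately, and the solid contains a variable amount of water.
3. Measure the concentration by absorbance, because any error goes straight into your Kd. Dilute to about 10 to 20 µM and read at 253 nm, using the commonly quoted extinction coefficient of 28,600 per molar per centimeter. A 20 µM solution should read about 0.57 in a 1 cm cuvette.
4. Freeze small aliquots at -20 °C, where they will keep for months, and make working dilutions on the day.

The thing more likely to affect your binding data is that c-di-GMP associates with itself, forming dimers and larger assemblies at high concentration, especially with potassium. Keep potassium out of the concentrated stock, and let working dilutions equilibrate at room temperature before use. For ITC, make the ligand up in the protein's final dialysis buffer, or match the buffers carefully, and include a titration of ligand into buffer alone, since dissociating dimers can contribute heat.

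There is no need for a purity check or a replacement on account of the shipping.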